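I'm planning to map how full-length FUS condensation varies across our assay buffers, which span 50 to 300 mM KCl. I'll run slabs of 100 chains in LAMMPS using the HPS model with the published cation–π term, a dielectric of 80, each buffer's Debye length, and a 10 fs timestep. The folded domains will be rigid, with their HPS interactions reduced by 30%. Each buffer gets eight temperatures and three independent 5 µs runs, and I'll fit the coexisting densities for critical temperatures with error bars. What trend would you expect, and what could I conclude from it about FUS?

I would expect a shallow trend, probably with the critical temperature falling as KCl rises, though I am unsure even of the sign. Your Debye length shrinks from about 1.4 to 0.55 nm. That weakens attraction between oppositely charged patches, but also weakens repulsion between these net-positive chains, so the effects partly cancel.

Sampling and finite size could blur a small shift, but three long runs at eight temperatures should expose the noise, and size errors should be similar across buffers. The rigid domains and their 30% scaling probably affect the absolute critical temperature more than its salt dependence.

The larger risk lies in what changing buffer means in this model. Salt enters only through the screened interaction between charged residues. FUS condensation depends heavily on arginine–tyrosine and other aromatic contacts, and both your HPS and cation–π terms stay fixed at every KCl concentration. Real ions can change those contacts through competition, binding and hydration. A flat curve could therefore look like evidence that FUS is insensitive to salt because cation–π contacts dominate, when their insensitivity was an input. A clear slope would also capture only one contribution, and tight error bars would say nothing about the missing ones. The most you could conclude is how charge screening alone shifts coexistence in this model.

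Since you want a map of your actual buffers, measure it before committing to 24 long runs per buffer. Spin down full-length FUS condensates in each buffer at your assay temperature and take the supernatant concentration as the saturation concentration. Cut the slabs back to 50 and 300 mM, and use them only to ask whether modelled screening moves condensation in the direction you measure.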